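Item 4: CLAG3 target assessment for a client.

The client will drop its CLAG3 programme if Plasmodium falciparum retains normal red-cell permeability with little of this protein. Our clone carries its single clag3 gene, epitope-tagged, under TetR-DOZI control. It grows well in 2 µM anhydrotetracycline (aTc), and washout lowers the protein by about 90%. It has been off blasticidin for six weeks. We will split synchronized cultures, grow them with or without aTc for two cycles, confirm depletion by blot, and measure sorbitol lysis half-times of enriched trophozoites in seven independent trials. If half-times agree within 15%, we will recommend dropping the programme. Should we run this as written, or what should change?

The measured quantity is the ratio of lysis half-times in one engineered clone with and without aTc. The client's criterion concerns normal permeability. The first establishes the second only if the clone on aTc is itself normal, and nothing stated shows that it is.

Good growth does not supply that evidence, because rich medium can support parasites with substantially reduced channel activity. Nor does the blot, since the 90% fall is relative to the clone's own induced level. The tag could impair function, and the aptamer-bearing transcript could be underexpressed even with aTc present. If CLAG3 already contributes little in the induced state, both arms could lyse at the same slow rate, set by whatever permeability remains without it. Seven trials would then give precise agreement and support the wrong recommendation.

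Blasticidin offers another route to a low baseline, as it enters through this channel and can select for clag silencing. Six weeks without drug makes persistence less likely, and any remainder would be exposed by the same comparison with unmodified parasites. That comparison must be functional, because an anti-tag blot cannot measure the parent's protein.

The other concerns carry less weight. Switching to a second clag3 gene is excluded by the single copy. Two cycles allow for CLAG3 being made in one generation and deployed in the next. Synchronization and trophozoite enrichment limit stage differences, while sorbitol lysis reports the relevant pathway directly. The residual 10% of protein might be sufficient for transport, but the client's rule asks about little protein, so complete removal is unnecessary.

Add one arm to all seven trials: the unmodified parental line, never selected with blasticidin, stage-matched and assayed alongside. Recommend dropping the programme only if the depleted clone's half-time is within 15% of both the parent's and the induced clone's. An already impaired baseline is an unproven risk, but it is plausible enough that agreement between the two aTc conditions alone cannot justify termination.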